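Why would a protein with a purification tag run straight through the column designed to catch it? Some histidine-tagged proteins fused to positively charged peptides slip past nickel resin, possibly because the tag is tucked away. An overnight soak in mild detergent improves capture. A method that grips one small feature misses molecules that don't display it.

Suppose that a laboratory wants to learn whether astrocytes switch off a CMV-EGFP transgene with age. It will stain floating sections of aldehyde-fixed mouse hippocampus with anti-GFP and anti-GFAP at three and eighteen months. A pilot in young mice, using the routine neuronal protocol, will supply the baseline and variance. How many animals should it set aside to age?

That calculation rests on another grip on one small feature, and covered features go uncounted in every replicate. The GFP epitope corresponds to the tag, with fixation probably doing the hiding. The pilot could therefore understate the baseline, suggest silencing where there is none, and yield the wrong sample size.

The specific hazard is that astrocytes can stain poorly even when neurons shine, and detergent cannot be assumed to help here. Before blocking, give half the pilot sections 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine. Compare their GFP-positive share of astrocytes with that of unheated neighbours, including transgene-negative tissue in both sets. If the share rises and the controls stay dark, calculate animal numbers from the heated counts and heat sections at both ages.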